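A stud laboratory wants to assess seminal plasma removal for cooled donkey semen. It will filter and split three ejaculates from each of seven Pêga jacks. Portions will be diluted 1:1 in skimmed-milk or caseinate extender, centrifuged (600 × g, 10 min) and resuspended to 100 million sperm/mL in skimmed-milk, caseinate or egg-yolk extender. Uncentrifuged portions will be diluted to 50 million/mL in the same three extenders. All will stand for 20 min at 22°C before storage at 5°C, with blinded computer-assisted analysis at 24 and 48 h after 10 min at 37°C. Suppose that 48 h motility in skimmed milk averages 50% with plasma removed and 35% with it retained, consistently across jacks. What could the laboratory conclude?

I first wonder about injury from pelleting, since only one arm is spun. But 600 × g for ten minutes in extender is gentle, and damage would lower motility in the arm that did better, making the benefit look smaller.

Could spinning instead select better sperm? To turn 35% into 50% by selection alone, I would need to discard about 30% of the cells, all destined to be immotile. A simple spin loses some sperm, but is nowhere near that selective.

Storage concentration also differs, at 100 versus 50 million/mL, and that doesn't cancel through splitting ejaculates. However, denser storage means less substrate and more waste per cell, which should be neutral or mildly harmful at 5°C. Crowding can inflate computer-measured motility through collisions, so I would read both at the same concentration, though I doubt this could supply fifteen points.

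I would conclude that centrifugation and resuspension preserve 48-hour motility better in skimmed milk for these jacks, by about fifteen percentage points, most plausibly because most seminal plasma has been removed. That supports using the procedure with this extender. It doesn't establish better fertility or the same benefit in caseinate or egg yolk, which need their own comparisons.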